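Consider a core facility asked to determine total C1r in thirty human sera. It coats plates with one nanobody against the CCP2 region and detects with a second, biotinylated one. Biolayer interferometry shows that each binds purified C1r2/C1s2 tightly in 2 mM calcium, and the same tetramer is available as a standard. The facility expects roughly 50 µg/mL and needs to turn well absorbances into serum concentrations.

The usual approach is to dilute serum in ordinary buffer and read it against purified protein, but this assumes that C1r is equally accessible in both. Here that assumption can fail badly enough to make normal serum look empty.

A molecule produces signal only when both nanobodies reach it. For a total concentration T, a dilution factor D and an accessible fraction f, the well reports approximately f × T / D. Multiplying by D recovers T only if f is close to one.

In serum, nearly every C1r molecule belongs to C1, together with C1s and C1q. This assembly probably buries the epitopes and pushes f toward zero. Interferometry cannot exclude that, since it involved no C1q and only one nanobody at a time. Raising D might seem to force dissociation, but serum can stay undetectable at 1:100 even without added calcium. Because assembly requires calcium, the direct way to raise f is chelation. The procedure follows from this.

1. Make PBS with 0.05% Tween-20, 0.5% BSA and **5 mM EDTA**, leaving calcium out.
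2. Dilute serum 1:100 in it, which brings 50 µg/mL to 500 ng/mL, and continue into the curve's range.
3. Prepare standards in that buffer, taking C1r mass as 0.52 times tetramer mass.
4. Capture for two hours at 37 °C, wash, detect, and multiply each interpolated value by D.

This reasoning does not prove that f reaches one, and experience extends to only a single nanobody pair. Test its predictions. Omitting EDTA should lower the serum signal while sparing purified C1r. Extra EDTA should add nothing, estimates of T should be independent of D, and matched EDTA plasma should agree. Purified C1s and C1r-depleted serum should be essentially blank. Also compare direct loading with an hour in EDTA at 4 °C, since the need for preincubation is unestablished. Recovering a spike shows only that the added molecules are accessible.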